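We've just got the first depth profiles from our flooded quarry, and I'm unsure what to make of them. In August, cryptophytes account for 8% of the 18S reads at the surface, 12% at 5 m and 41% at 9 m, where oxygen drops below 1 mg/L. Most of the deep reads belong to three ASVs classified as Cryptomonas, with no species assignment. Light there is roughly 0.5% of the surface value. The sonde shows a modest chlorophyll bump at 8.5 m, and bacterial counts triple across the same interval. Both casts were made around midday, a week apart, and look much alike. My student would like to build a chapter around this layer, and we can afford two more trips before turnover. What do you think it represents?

It is most likely a resident layer of photosynthetic Cryptomonas, which commonly gather at oxyclines for nutrients and refuge from grazers. They can persist at 0.5% light and may also eat bacteria, although the bacterial increase doesn't demonstrate that. Colourless, bacteria-eating cryptophytes are a real alternative, since their reads may also be classified as Cryptomonas. Sinking cells are less likely, and 41% of reads needn't mean 41% of biomass.

I'd plan the work this way:

1. Before going, place the three ASVs in a reference tree to check for colourless relatives. Grouping with pigmented species won't prove they photosynthesise.

2. On the first trip, sample every 0.5 m from 7 to 10 m, plus the surface and 5 m, using a slow pump or horizontal sampler. Collect Lugol's counts, DNA, pigments, nutrients and sulphide, and examine fresh water by epifluorescence. Small colourless cryptophytes are hard to recognise, so also fix cells for CARD-FISH with a general cryptophyte probe, and score plastids against a pigmented control. Abundant swimming cells with red plastids and an alloxanthin peak would confirm an algal layer. Plot it from pigmented cell counts, since both kinds may coexist. Unpigmented probe-positive cells suggest heterotrophs, degraded cells suggest sinking, and flat counts of both kinds suggest other eukaryotes simply decline.

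3. On the second, profile at noon, dusk, midnight and dawn, since midday casts can't reveal migration. If the cells prove colourless, run feeding assays with fluorescently labelled bacteria instead.

The layer's structure and daily movement would make a realistic chapter. Go soon, before cooling erodes it, and locate it afresh by oxygen and fluorescence on each cast.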